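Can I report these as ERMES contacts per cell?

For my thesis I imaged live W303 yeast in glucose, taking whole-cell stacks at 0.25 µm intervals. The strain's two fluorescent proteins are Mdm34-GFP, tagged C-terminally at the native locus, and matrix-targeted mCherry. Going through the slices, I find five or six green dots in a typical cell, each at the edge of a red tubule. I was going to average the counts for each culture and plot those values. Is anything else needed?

Yes, you can report them that way, and your plot is fine. Dot identity becomes a particular worry when the C-terminal tag is on Mmm1, the ER-anchored subunit. About a quarter of such cells have dots with no adjacent mitochondrion or detectable partner subunits, even when the average looks ordinary. Your tag is on Mdm34, and you have already seen the dots against mitochondria in single slices. Sitting at the tubule's edge is expected for a surface complex. Average each culture as planned and name the reporter in the legend.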